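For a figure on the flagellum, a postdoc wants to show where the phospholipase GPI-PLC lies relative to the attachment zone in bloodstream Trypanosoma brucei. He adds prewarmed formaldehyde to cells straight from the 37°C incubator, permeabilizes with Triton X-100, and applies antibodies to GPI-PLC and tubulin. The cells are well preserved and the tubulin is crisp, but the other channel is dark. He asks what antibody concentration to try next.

The telling detail is the prewarmed fixative. Antibodies must pass between variant surface glycoprotein molecules to reach GPI-PLC. Warm coat molecules move freely, so formaldehyde probably ties them together above it. Triton dissolves lipids without breaking those ties, which explains why tubulin can stain while GPI-PLC stays hidden.

It follows that cooling must precede cross-linking. Before using more antibody, he should dilute fresh cells in five volumes of ice-cold, glucose-containing buffer, spin and wash at 4°C, and fix in 3% paraformaldehyde at 0°C for 10 minutes. A warm-fixed companion slide will test the diagnosis.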